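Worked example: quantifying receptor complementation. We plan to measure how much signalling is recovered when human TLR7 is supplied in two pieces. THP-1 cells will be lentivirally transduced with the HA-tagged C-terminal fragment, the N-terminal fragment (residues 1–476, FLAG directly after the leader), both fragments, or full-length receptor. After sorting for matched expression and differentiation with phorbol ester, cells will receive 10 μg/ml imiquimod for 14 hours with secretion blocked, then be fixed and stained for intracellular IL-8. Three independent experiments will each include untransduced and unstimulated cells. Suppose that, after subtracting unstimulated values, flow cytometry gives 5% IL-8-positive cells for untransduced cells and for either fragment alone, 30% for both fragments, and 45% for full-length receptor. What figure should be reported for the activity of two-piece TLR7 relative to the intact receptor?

Report about 63% of full-length activity, measured as the frequency of IL-8-positive cells.

Untransduced cells give 5% even after subtraction of unstimulated values, so that part of the imiquimod response does not depend on the introduced receptor. Removing it leaves 25 percentage points for the two fragments and 40 for intact TLR7, and 25/40 is 62.5%. Dividing 30 by 45 would slightly overstate recovery.

Neither fragment alone exceeds background, so the gain requires both pieces, and sorting for matched expression makes the comparison with full-length receptor fair. Calculate the ratio within each of the three experiments and give the mean and spread, stating the conditions of 10 μg/ml imiquimod for 14 hours.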